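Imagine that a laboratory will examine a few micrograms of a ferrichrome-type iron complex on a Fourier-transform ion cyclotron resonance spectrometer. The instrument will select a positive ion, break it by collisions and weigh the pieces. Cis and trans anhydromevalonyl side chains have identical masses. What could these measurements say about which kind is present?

Equal masses leave only differences in breakdown, and those apparently require removing the iron. Protonated desferrirubin (trans) loses hydroxyornithine, so precursor minus fragment equals 130.074 Da. Desferrirhodin (cis) mainly loses multiples of 112.052 Da. Acyl plus water totals 112.052 + 18.011 = 130.063 Da, so the measurement must resolve 0.011 Da. These preferences are empirical, come from one instrument, and may not extend to other cis or mixed compounds. Therefore, fragment the iron-free unknown's [M+H]⁺ and both standards identically. Accept a clear match provisionally if the standards diverge here too, and otherwise isolate more for NMR.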